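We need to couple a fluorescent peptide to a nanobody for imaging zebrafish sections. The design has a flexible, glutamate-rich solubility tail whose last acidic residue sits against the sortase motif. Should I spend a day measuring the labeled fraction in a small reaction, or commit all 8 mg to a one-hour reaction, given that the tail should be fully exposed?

Run the small reaction. A flexible acidic tail can ligate slowly, as the villin 4 tail does when it directly adjoins the motif, so check for that risk in your nanobody. Use your fluorescent peptide at the planned concentration, and estimate conversion by intact mass at 30 minutes and four hours. If it is inadequate, first try a spacer before the motif, alongside the original: one glycine for minimal change, or two G4S repeats for speed. If the original converts well enough, scale it up unchanged.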